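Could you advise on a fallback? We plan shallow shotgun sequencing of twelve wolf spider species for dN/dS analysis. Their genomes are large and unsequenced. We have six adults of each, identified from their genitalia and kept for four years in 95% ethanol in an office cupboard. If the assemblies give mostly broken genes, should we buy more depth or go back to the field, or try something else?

Destroying irreplaceable material would be the usual worry with another attempt, but six adults per species leave you vouchers and spares.

What strikes me is that both your fallbacks bypass the most direct source of coding sequence, as though storage had erased it. Harsh treatment often spares the small feature that a measurement needs. In splicing research, the detergent Empigen strips loose proteins from RNA, yet one complex is clamped on so firmly that it still pulls its RNA down.

Your treatment is the years in ethanol, and your survivor is messenger RNA. The protection is different, probably dehydration slowing breakdown, and an assembler needs only overlapping pieces. Write it off and you will pay for noncoding DNA or another field season.

Try RNA from the spiders you have, since such specimens can still give thousands of shared single-copy genes and about 90% recovery of the BUSCO benchmark genes. Pilot a few first. Blot each dry, grind it whole over liquid nitrogen, and extract with 900 µl of TRIzol and 8 µl of glycogen, scaling up for large animals. Make amplified cDNA from the best extracts with a low-input protocol, then sequence and assemble it. Recollect only the species that repeatedly fail.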